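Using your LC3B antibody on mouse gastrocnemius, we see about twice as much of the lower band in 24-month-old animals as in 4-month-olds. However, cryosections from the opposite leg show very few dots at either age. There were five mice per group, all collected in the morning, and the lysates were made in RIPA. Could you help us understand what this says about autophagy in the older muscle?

The older muscle contains more LC3-II, the lipidated form, but that could reflect either increased autophagosome formation or slower clearance. Slower clearance is plausible with age, although these samples alone cannot establish it.

The sparse dots don't contradict the blot. Endogenous puncta are small and hard to see in fed muscle, so a twofold difference is easily missed.

- Start with your existing samples. Normalize LC3-II to total protein and probe for p62, including the RIPA pellet dissolved in 2% SDS, where aggregates collect. More p62 without more Sqstm1 mRNA supports impaired clearance.

- For a direct answer, measure flux. With ethical approval, give each age group vehicle or colchicine, typically 0.4 mg/kg/day intraperitoneally for two days, checking tolerance in old mice first. A smaller LC3-II rise in old muscle indicates reduced flux, and a larger rise indicates increased flux. Keep morning collection and standardize food access.

- For sections, try 4% PFA for ten minutes followed by cold methanol, and image by confocal at 63x. Include fasted or colchicine-treated muscle as a positive control, plus a no-primary section, because lipofuscin in old muscle mimics puncta. If the positive control stays blank, rely on the blots.

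Without more aged animals, I would report this as "increased steady-state LC3-II in aged muscle", alongside the p62 result.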